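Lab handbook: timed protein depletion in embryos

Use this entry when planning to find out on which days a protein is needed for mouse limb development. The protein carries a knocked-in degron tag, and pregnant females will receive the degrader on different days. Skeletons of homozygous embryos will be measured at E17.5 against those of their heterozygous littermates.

1. Compare untreated tagged homozygotes with wild types first, because heterozygous controls can conceal an allele that fails untriggered. One floxed mouse Lhx5 allele acts nearly null without Cre, which justifies checking tags too.
2. Measure skeletons and stain early limb buds for protein, because RNA can persist without it.
3. Credit the degrader only with defects beyond the untreated homozygotes' own, since those required no dosing.
4. If treated and untreated homozygotes share the same defect, drop the timing claim. If untreated homozygotes pass both checks, start the dosing series.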